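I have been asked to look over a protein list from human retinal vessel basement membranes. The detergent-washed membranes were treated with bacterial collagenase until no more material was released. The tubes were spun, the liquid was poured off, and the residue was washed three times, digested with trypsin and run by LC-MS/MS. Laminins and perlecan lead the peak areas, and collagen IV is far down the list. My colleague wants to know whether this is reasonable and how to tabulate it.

Data like these arise in two stages. Collagenase cuts collagen triple helices into small fragments, and trypsin then turns whatever protein is carried forward into searchable peptides. An ordinary tryptic search misses most of the helical fragments, so the natural expectation is a weak collagen signal.

I remember that this expectation fails when the whole digest is analyzed. Collagen IV then stays among the leading components of retinal vascular membranes, at roughly an eighth to a fifth of matrix peak area, with α1 about twice α2. The likely, though untested, reason is that its collagenase-resistant NC1 domains dissolve and give intense tryptic peptides.

Here, however, the liquid was poured off and the residue was washed. The released NC1 domains would have left with the helical fragments before trypsin was added. Low collagen IV is therefore reasonable, and I can process the list as usual.

1. I will keep the search with trypsin specificity and quantify each protein by peptide peak area.
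2. I will remove cellular contaminants from the total, because their contribution varies widely between preparations.
3. I will calculate each share as 100 × protein area / total matrix protein area.
4. I will list individual chains and add family totals for laminin and collagen IV.
5. I will check that any replicate injections agree, without reading much into a chain ratio based on a few faint collagen peptides.
6. I will label the table as signal shares of the washed, collagenase-insoluble residue, so that nobody takes it for the composition of intact membranes.

I will tell my colleague that the ranking fits the preparation and that the weak collagen signal gives no reason to repeat the run.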